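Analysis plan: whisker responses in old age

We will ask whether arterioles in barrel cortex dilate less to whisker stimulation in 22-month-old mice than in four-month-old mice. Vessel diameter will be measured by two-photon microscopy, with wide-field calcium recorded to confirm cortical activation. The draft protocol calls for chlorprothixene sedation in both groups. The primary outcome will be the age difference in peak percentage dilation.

Calcium responses will not be accepted as evidence that sedation spares the vessels. In the auditory cortex of young adult mice, chlorprothixene can severely reduce evoked dilation with little change in wide-field calcium. Support is limited to example recordings, findings are mixed across laboratories, and whether the effect extends to barrel cortex or old animals is an open question.

We will therefore first image the same arterioles in a few mice of each age awake, under chlorprothixene and under 1% isoflurane, on separate days. We will compare resting diameter and dilation, calculated as 100 × (peak diameter − resting diameter)/resting diameter. Both ages are needed because unequal drug sensitivity could imitate or conceal an ageing effect.

The main analysis will average vessels within each mouse and compare the age groups. Chlorprothixene will be retained only if it preserves dilation at both ages. Otherwise, we will image awake. Should that prove impossible, we will use about 1% isoflurane, provided the pilot shows clear dilation at both ages, and restrict our conclusion to anaesthetised mice.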